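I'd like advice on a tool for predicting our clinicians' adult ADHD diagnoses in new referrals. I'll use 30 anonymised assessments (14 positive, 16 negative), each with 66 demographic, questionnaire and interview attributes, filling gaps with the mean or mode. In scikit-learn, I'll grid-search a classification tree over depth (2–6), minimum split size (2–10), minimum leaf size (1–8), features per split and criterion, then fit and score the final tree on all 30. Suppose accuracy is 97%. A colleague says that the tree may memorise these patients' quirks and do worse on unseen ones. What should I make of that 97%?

That 97% means 29 of 30 patients were classified correctly by a tree that had already seen their diagnoses. The question is whether memorisation alone could achieve this, and here it easily could. A depth-six tree can have up to 64 leaves, more than you have patients, and 66 attributes offer many chance splits. Even a tree of depth three or four could fit randomly shuffled diagnoses almost perfectly. Using cross-validation within the grid search may favour a simpler tree, but does not make the final score independent.

There may well be real signal, since clinicians base their diagnoses on these questionnaires and interviews. Check, though, that every attribute would be available when you want the prediction, and that none simply records the clinician's conclusion.

Your colleague is right: report 97% only as training accuracy, and expect performance on new referrals to be lower, probably substantially. To estimate it, use repeated, stratified, nested cross-validation, with imputation and tuning inside the training folds. Compare the result with the 53% obtained by always predicting negative, and report sensitivity and specificity. With 30 patients, that estimate will still be uncertain by roughly 15 percentage points either way, so test the frozen model on a larger set of new referrals before clinical use.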